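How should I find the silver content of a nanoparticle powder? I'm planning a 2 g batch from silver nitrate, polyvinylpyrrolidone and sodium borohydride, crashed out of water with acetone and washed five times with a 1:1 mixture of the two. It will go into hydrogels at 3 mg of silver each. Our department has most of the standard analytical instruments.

Best answer: You need one ingredient of a mixture, so ask of each method what else it would count. A broadly responsive method adds bystanders to your target, and an empty blank won't contain them. Body scanners do this with germ-free mice, scoring some gut contents as fat, which is why the fat is better dissected out and weighed.

Your equivalent of the scan is thermogravimetry, where you burn off the polymer and call the remainder silver. Any mineral matter would swell that remainder, and each gel would get under 3 mg.

Your recipe supplies some. Borohydride ends up as sodium borate, which can reprecipitate whenever acetone goes in and which doesn't burn off. It can be around a fifth of the crystalline material after thorough washing, though evidence on the amount is thin. Treat a flat residue as a maximum.

Instead, digest a weighed portion in nitric acid and measure silver by plasma emission, atomic absorption or thiocyanate titration. Diffraction can reveal crystalline borate but misses amorphous salt, so dose from the assay: weigh out 3 mg divided by the measured silver fraction for each gel.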